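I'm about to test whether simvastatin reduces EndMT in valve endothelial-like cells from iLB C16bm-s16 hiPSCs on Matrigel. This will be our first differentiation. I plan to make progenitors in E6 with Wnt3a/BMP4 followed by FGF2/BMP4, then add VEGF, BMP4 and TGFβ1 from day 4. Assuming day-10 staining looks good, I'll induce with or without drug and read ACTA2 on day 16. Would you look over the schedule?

Keep your progenitor stages, but drop BMP4 and TGFβ1 from specification. With that cocktail, these monolayers can stain convincingly on day 10 and still be mesenchymal by day 16 without any induction. You would then have little induced response against which to measure simvastatin. Experience differs across labs, and I wouldn't replace an established recipe with lasting markers, but you're starting from scratch.

On day 4, replate on Matrigel at 100,000 cells/cm² in E6 containing 100 ng/mL VEGF-165 and 10 µM Y27632. From day 5, feed on alternate days with E6 plus 100 ng/mL VEGF.

On day 10, fix reference wells. Continue the VEGF medium in your controls, and move the others into E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, plus drug or vehicle.

On day 16, compare PECAM1, NFATC1 and ACTA2 across reference, control and induced wells. Expect controls to remain largely endothelial, with about 15% positive for ACTA2. With that baseline in hand, report how much of the induced ACTA2 rise simvastatin removes.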